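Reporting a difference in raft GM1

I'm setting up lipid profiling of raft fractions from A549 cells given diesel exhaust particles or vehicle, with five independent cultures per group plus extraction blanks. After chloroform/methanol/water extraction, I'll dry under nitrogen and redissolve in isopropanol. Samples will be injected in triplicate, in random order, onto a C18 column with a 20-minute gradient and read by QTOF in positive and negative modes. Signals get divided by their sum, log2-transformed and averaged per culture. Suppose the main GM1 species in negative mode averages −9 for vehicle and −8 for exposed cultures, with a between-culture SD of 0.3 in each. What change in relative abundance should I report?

Let's start with the arithmetic. We go from −9 to −8 on a log2 scale, so the ratio of geometric means is two, with this species rising from about 0.20% to 0.39% of the summed signal. Our sample size is five cultures per group, so the standard error of the difference is 0.3 times the square root of 2/5, or 0.19. With eight degrees of freedom, the 95% interval is about 0.56 to 1.44 log2 units.

Could instrument drift produce that? Thirty injections plus blanks take upwards of ten hours, so some drift is likely. But it would have to favour the exposed samples twofold. Random order breaks its link with treatment, dividing by the sum removes shared sensitivity changes, and the remaining scatter is already in our SD. We can dismiss it.

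Then we should think about recovery. In a two-phase chloroform/methanol/water extraction, GM1 goes largely into the upper aqueous phase, so keeping only the lower phase would sacrifice much of it. That is worth settling during setup, by retaining the upper phase or using a single-phase extraction. However, a constant fractional loss cancels in our ratio. To create this result, recovery would have to differ twofold between identically processed groups, and we have no particular reason to expect that with a signal this consistent.

Finally, we have a denominator. GM1's share could double if the other lipids collectively halved, which matters for a claim about absolute amount, but we are being asked about relative abundance.

So we report a twofold increase, or about 100%, in the relative abundance of the main GM1 species in raft fractions from exposed cultures, with a 95% confidence interval of roughly 1.5- to 2.7-fold. We should define that as its share of the summed lipid signal and state which extraction phase was analysed.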